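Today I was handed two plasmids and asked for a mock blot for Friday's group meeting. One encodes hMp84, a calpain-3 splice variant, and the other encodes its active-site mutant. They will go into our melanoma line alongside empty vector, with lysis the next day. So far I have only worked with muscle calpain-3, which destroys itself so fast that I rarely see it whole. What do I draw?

I can subtract only self-cleavage from the mutant. Other proteases may still cut it, and this variant in melanoma cells needn't behave like my muscle enzyme. So I'll draw solid, comparable 84 kDa bands in both lanes, with matching fragments, including a major one near 60 kDa, perhaps fainter in the mutant. I still expect essentially only the wild type to hurt the cells. The evidence is thin, so I'll compare fragments / (fragments + full-length) on our own blot and judge activity separately by substrate cleavage.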